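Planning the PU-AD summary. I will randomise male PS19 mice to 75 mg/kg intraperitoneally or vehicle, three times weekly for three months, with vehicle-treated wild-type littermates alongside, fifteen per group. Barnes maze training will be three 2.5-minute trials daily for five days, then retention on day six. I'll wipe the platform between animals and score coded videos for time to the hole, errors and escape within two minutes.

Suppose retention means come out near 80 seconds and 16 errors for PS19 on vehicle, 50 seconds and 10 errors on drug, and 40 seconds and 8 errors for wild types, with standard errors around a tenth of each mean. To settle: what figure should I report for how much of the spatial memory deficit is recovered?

The obvious figure is 75%, the share of the gap between vehicle-treated PS19 mice and wild types that the drug closes. Latency gives (80 − 50)/(80 − 40), and errors give (16 − 10)/(16 − 8), which is the same fraction.

That reading could fail if PU-AD simply changed how the mice move. PS19 mice can develop motor problems, and a treated mouse might reach the hole sooner without remembering it any better. But a faster mouse searching just as blindly would visit about as many wrong holes on the way. A sluggish mouse might make fewer errors before time ran out, but its latency would rise. Here both measures fall together, and all three groups make about one error every five seconds. The treated mice are checking holes at the same pace and need fewer tries to find the right one, so a change in movement does not explain the gain.

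The precision needs stating, because the percentage is a ratio of two differences. Carrying through the three standard errors gives roughly 15 percentage points, or an approximate 95% interval of 45% to 105%. I'll calculate the final interval by bootstrapping individual mice, and show latency and errors separately, since they come from the same trials.

The memory reading holds. I'll report that PU-AD recovered about 75% of the Barnes maze retention deficit on both measures, with the interval and group means alongside.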